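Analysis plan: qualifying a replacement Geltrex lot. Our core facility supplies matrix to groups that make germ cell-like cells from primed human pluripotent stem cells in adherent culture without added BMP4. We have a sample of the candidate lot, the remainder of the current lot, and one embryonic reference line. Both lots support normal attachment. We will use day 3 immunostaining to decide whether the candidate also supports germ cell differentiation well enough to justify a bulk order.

Overlay the primary comparison wells with 4% Geltrex 2 hours after seeding. Waiting for the next day's feed gives epiblast-like or amniotic cysts without germ cell-like cells, so even a good lot would appear to fail.

For each lot, we will seed 30,000 cells/cm² on a 1% Geltrex coat in mTeSR with 10 µM Y-27632. The first overlay, mixed cold, will retain this ROCK inhibitor because the cells are freshly dissociated. We will withdraw it 24 hours after seeding and renew the overlay daily.

Yield will be the number of cells positive for TFAP2C, SOX17 and NANOG divided by all cells. A few percent is expected on day 3, alongside ISL1-positive amnion-like cells. Cyst shape will serve only as supporting evidence.

Because 2 hours is not a proven optimum, both lots will also receive first overlays at 12 and 24 hours in separate wells. We will compare lots at matched times, without pooling. If uniform cysts dominate the early wells, we will verify timing and concentration before rejecting the candidate.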